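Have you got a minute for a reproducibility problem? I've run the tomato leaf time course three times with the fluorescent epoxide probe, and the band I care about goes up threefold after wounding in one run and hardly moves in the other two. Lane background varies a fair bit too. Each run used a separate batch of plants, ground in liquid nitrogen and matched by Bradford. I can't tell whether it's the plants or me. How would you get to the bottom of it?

I'd suspect extraction or labelling first, given the variable background, and treat the threefold rise as unconfirmed.

1. Rerun leftover labelled samples from all three experiments on one gel. Subtract local background and normalise to total protein stain, since phenolics can skew Bradford readings. If the disagreement vanishes, it was loading or imaging.

2. Re-extract frozen unwounded and peak-time tissue from each batch in duplicate on one day. If the batches now agree, it was handling. If duplicates agree but batches differ, it's probably the plants or harvesting. Without stored tissue, split one fresh powder three ways to measure your own scatter.

3. Standardise the labelling. Use cold buffer around pH 6 with fresh 2 to 5 mM DTT and some PVPP, and check the extract's pH. Keep probe concentration and time fixed, say 2 µM for two hours. Include an E-64 control and an aliquot of pooled reference extract every time. If background that survives E-64 still obscures your band and the probe is an ethyl ester, like standard Cy5-DCG-04, its free acid may label more selectively. Hydrolyse it just before use (10 mM NaOH, 10% DMSO, one hour) and compare both forms, since your protease may prefer either.

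4. If it's the plants, match age, leaf position, watering and wounding, with at least four plants per time point and unwounded controls harvested alongside. Use separate plants for each harvest, because sampling itself wounds them. Proteinase inhibitor II transcript levels will show whether they responded.

Before any of that, compare the time-zero lanes. A high baseline in the flat runs suggests those plants were already stressed.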